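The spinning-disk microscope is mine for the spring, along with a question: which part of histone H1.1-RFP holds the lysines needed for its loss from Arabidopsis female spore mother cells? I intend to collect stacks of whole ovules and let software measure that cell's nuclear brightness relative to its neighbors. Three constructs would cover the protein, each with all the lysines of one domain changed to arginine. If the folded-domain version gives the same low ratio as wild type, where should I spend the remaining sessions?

In these cells, H1.1-RFP with a large block of folded-domain substitutions is depleted like wild type, even though one of those substitutions alone makes it persist. The protein really does fade from view, so a faster microscope and automated measurement will give me the same misleading negative. A low ratio would leave the folded domain unresolved.

I need smaller mutants. I'll rank that domain's lysines by ubiquitination evidence, accepting proteomics from other tissues, and change about six of the best to arginine. If that set persists, I'll divide it into one construct with the suspected site alone and another with the remaining sites. If it fades, I'll try the leading sites individually.

Each construct goes beside wild type in several independent lines, imaged at the stage when wild type is depleted. I'll code the files before reviewing the segmentation and sequence any unexpected negatives.

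The remaining sessions therefore go to the six-site mutant and the top-ranked single mutant, with the folded domain still on my list.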